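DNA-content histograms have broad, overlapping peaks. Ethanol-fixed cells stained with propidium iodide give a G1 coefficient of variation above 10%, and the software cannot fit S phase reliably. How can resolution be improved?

Start by rerunning at the lowest flow rate, with thorough RNase treatment and a fixed cell concentration. Aim for a G1 CV below about 5 to 6%. The likely causes, in order, are these:

1. The sample is running too fast, which widens the core stream. Collect about 200 events per second, with PI on a linear scale.
2. Staining is uneven or RNA remains. Use about 1 million cells per mL in 50 µg/mL PI with 100 µg/mL DNase-free RNase A, incubate for 30 minutes at 37 °C in the dark, and run without washing.
3. Cells clumped or deteriorated during fixation. Resuspend healthy cells completely in PBS, add cold ethanol dropwise to 70% while gently vortexing, and fix for at least 2 h, preferably overnight. Wash twice and filter through 40 µm mesh.
4. Doublets and debris are entering the fit. Gate singlets on PI area versus width, and collect at least 20,000.
5. The flow cell is dirty or misaligned, and needs cleaning or service.

To tell these apart quickly, run alignment beads first. A CV above about 3% at low flow points to the instrument, while tight beads point to your preparation. Also plot PI against time, since drift suggests unstable flow or incomplete dye equilibration.

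If the peaks stay broad, stain unfixed nuclei in hypotonic citrate with 0.1% Triton, PI and RNase. Alternatively, a 30 minute pulse of 10 µM EdU measures S phase directly, without curve fitting.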